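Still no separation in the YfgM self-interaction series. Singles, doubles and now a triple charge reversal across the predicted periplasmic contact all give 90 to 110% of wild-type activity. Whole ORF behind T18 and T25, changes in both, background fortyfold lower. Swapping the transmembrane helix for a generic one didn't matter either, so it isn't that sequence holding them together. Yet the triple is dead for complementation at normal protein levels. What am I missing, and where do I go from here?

My best bet is that anchoring the fusions in the membrane hides what your mutations do, so retest them in the periplasmic domain alone. Two overexpressed proteins in the same membrane can reconstitute cyclase just by crowding, and a generic helix preserves that. If your background comes from empty vectors, whose fragments are soluble, fortyfold doesn't establish specificity.

Bridging could also mask a defect. YfgM associates with PpiD and the Sec translocon, so host proteins could bring the fusions together without any direct contact. Third, the periplasmic domain could dimerize through another surface. The dead triple fits all three, since it could have lost partner binding or local folding while remaining stable.

I'd pause the mutagenesis and clone the whole periplasmic region, from the helix's edge, behind T18 and T25 with no signal peptide. That keeps it in the cytoplasm, away from membrane crowding and periplasmic partners. Start with wild type and triple. If wild type is well above empty vectors and the triple drops at equal protein levels, run the singles and doubles. If both stay high, consider another interface. A negative wild type is inconclusive, since the domain may not fold or pair there.

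Meanwhile, run one full-length liquid assay panel. Pair YfgM with one or two unrelated single-pass membrane proteins in both orientations, and test the generic helix against itself with the periplasmic domain deleted or replaced by a monomeric one such as MBP. Include wild type and triple against themselves and against PpiD. Blot for comparable expression, and run everything at zero, about 25 and 500 µM IPTG, since high expression can also hide a real affinity difference.

If the unrelated proteins or bare anchor score about as high as YfgM, it's crowding, and further full-length mutants won't help. Moving T18 to a low-copy vector may recover a useful window. If the signal is specific and needs the periplasmic domain, repeat in a reporter strain lacking ppiD and yfgM. Loss of signal there points to bridging. Persistence leaves another interface or Sec bridging possible.

For a direct answer, purify the wild-type and triple periplasmic domains for SEC-MALS at several concentrations, with a thermal melt to check folding. A weak dimer may need the membrane, so follow a monomeric result with cysteine crosslinking across the predicted contact at native expression.

Watch the PpiD pairing too. If the triple folds but loses that interaction, confirmed by pull-down, your predicted dimer face may really be the PpiD binding site, which would explain the failed complementation.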